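Sialic acid tips the capsule sugars of group B Streptococcus. Fluorescent probes made from those sugars should reveal B cells with matching antibodies, but they stain additional B cells, probably through sialic acid receptors. Even demanding two probe colours leaves the count inflated.

In Listeria, the PCR pattern for serotype 1/2b also appears in certain strains of other serotypes that have gained or lost genes. Repeating the PCR repeats the mistake. Each test selects a wider group than its name promises.

**Exercise**

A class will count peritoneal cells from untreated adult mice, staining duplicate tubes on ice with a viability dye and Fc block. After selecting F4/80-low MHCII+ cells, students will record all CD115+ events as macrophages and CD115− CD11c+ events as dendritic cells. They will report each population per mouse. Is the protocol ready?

**Solution**

Lineage here rests on one signal, and whenever two populations give the same signal, the expected one receives credit for both. CD115 corresponds to the probe or band pattern. The additional cells are apparent conventional dendritic cells, which share the CD115+ CD11c+ gate with monocyte-derived macrophages. Duplicates will agree while both overcount macrophages and undercount dendritic cells.

The protocol needs another step. Blocking helps with the sugar probes, but cannot help here, because the antibody is binding its proper target. An independent identifier is required, and CD64 and CD206 are inadequate. After surface staining, fix, permeabilise and stain for RELMα, drawing its threshold from an identically processed fluorescence-minus-one tube. Split each animal's double-positive cells accordingly. If there were 2,000 and 60% were RELMα-positive, you would assign 1,200 to macrophages and 800 to dendritic cells.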